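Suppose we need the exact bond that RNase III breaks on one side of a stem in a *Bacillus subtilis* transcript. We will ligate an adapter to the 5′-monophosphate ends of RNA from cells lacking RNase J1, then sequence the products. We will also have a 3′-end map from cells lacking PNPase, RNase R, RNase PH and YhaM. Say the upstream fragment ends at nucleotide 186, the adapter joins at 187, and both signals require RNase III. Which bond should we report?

Start from what a single cut produces. Breaking the bond after nucleotide n gives an upstream fragment ending at n and a downstream fragment beginning at n + 1. If the downstream fragment then loses a nucleotides and the upstream fragment loses b, the observed ends are n + 1 + a and n − b. Therefore:

5′ coordinate − 3′ coordinate − 1 = a + b.

A gap would leave the bond ambiguous. That matters for the nuclease EndoA and the glmS ribozyme in *B. subtilis* lacking RNase J1. Their cuts leave 5′-hydroxyls that ligation cannot capture, and the monophosphate peaks lie two nucleotides downstream, sometimes farther for EndoA.

Here, 187 − 186 − 1 = 0. Neither loss can be negative, so both are zero. The ends abut, and the 3′ end was measured independently, in a strain missing four enzymes that would otherwise shorten it. RNase III also leaves a 5′-monophosphate directly, so its original end is ready for ligation.

Read the peak in the usual way, and report cleavage between nucleotides 186 and 187.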